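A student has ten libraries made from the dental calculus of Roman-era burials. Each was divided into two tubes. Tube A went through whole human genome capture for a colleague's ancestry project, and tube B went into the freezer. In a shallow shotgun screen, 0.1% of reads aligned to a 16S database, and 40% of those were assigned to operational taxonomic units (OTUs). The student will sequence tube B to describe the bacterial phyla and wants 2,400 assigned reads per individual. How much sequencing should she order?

**Question 1. The usual approach is to scale up the yields from the shotgun screen. When does that go wrong?**

It can overestimate the yield when the material being sequenced has been through whole human genome capture. In captured calculus, the fraction of apparent 16S reads assigned to OTUs can fall by about half. This is easy to miss, because the 16S proportion can hold steady, human content can stay below 1%, and human fragments can even lengthen. The reads that are still assigned give similar phylum proportions, so the remedy is to budget about twice the depth. The cause of the drop is unknown, and the evidence for its size is limited.

**Question 2. Does this student need that allowance?**

She does not. Only tube A was captured, and she is sequencing tube B, which is an ordinary shotgun library. Her screen therefore describes the same kind of material that will go on the sequencer, and its rates apply directly. Doubling the order would pay for a loss she has no reason to expect.

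**Question 3. What should she order, and how should she proceed?**

First, she divides her target by the assignment rate, which gives 2,400 / 0.40 = 6,000 reads aligning to 16S.

Second, she divides by the 16S proportion, which gives 6,000 / 0.001 = 6 million reads per library. Where individual libraries screened differently, she uses their own rates, and she adds her normal margin for uneven pooling.

Third, she checks duplication in the screen, as she would before any deeper run, to judge whether more sequencing will reveal new molecules.

Fourth, she sequences the libraries and processes them with the same settings used for the screen.

Finally, she counts the assigned reads, chooses a rarefaction depth from those counts, and compares phylum proportions at that common depth.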